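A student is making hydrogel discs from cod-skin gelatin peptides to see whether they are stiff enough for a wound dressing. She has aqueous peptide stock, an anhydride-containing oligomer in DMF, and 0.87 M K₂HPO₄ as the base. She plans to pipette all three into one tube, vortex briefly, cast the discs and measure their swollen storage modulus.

**1. Why might her discs understate the material's stiffness?**

Concentrated phosphate can precipitate gelatin peptides. With oligomer present, cross-linking starts before the precipitate dissolves, leaving weak, uneven gels.

**2. What should she do instead?**

She should mix peptide and phosphate thoroughly for at least 30 s, until completely clear, and only then add oligomer. Cod peptides may behave differently, so she must confirm that they do clear.

**3. Could she just add the phosphate last?**

That risks the same fault, because any precipitate would have to dissolve while the network was already forming.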